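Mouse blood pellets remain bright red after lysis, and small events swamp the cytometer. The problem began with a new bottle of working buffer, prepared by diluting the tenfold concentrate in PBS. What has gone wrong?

The concentrate should almost certainly have been diluted in water. Ammonium chloride lysis works because ammonium chloride accumulates inside red cells and draws in water until they burst. PBS adds a full dose of salt that stays outside and opposes that swelling. The surviving red cells explain both the colour and the flood of small events.

1. Discard that bottle and mix one part concentrate with nine parts deionised water. Use it at room temperature. For a homemade buffer, the usual final concentrations are 155 mM ammonium chloride, 10 mM potassium bicarbonate and 0.1 mM EDTA, at pH 7.2 to 7.4.
2. Add 1 to 2 mL per 100 microlitres of anticoagulated blood, mix immediately and leave for about five to ten minutes, or as the supplier directs. The suspension should change from cloudy to translucent red.
3. Top up with cold PBS or staining buffer and spin at 300 to 400 g for five minutes. You should see a red supernatant over a small, pale pellet.
4. If the pellet is still distinctly red, repeat for two to three minutes, then wash. Mouse blood often needs a second round, but accept a thin red rim, since prolonged lysis harms leukocytes.

To confirm the cause, split a spare blood sample between the suspect buffer and the fresh one before throwing the bottle out. Only the tube with buffer made in water should clear. If neither does, try a new concentrate or ready-made ACK buffer, since old or loosely capped stock can deteriorate.

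Samples from today can usually be rescued if they are unfixed. Spin them down, resuspend in correctly made buffer and check viability afterwards. For any remaining red cells, gate on CD45-positive, Ter119-negative events. Raising the forward scatter threshold helps for analysis, but keep it low when sorting, because red cells that the instrument cannot see can end up in your collection.

Write "dilute in water" on the concentrate to protect the next batch.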